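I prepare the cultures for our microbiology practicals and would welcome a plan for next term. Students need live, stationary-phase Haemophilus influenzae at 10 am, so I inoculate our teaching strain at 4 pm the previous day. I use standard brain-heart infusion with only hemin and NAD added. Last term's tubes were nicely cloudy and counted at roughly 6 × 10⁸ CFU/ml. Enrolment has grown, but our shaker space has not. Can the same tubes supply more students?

Your morning counts come from a culture that grew, released acid and then sat in that acid until class. Cloudiness reflects both living and dead cells, whereas colonies reflect only those that lasted the night. Standard broth, near pH 7.4, suits early growth but is not necessarily the best start for an 18-hour wait.

H. influenzae also grows well in broth started at pH 9.0, and this should give you roughly four live cells for every one you get now. The likely reason is that the additional base takes up the acid. Try it before term as follows.

1. Make three bottles, each with 3.7 g of powder in 90 ml of water, and autoclave them at 121 °C for 15 minutes.
2. Once they are cool, titrate one to pH 9.0, one to 8.5 and one to 7.5 using 1 M NaOH. Make each up to 100 ml and sterilize through a 0.22 µm membrane.
3. Just before 4 pm, supplement with 10 µg/ml hemin and 2 µg/ml NAD, and check the pH of a sample. Do not supplement ahead, as NAD decays in alkaline broth.
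4. Seed 5 ml cultures identically in vented tubes, and hold them at 37 °C with 5% CO₂ at 200 rpm.
5. At 10 am, note each pH and plate a dilution series on chocolate agar. Use CFU/ml = colonies × dilution factor ÷ ml plated.
6. After three independent overnights, choose the bottle recipe with the best count.

The benefit is known for only one strain background, so yours may prefer another value. An incubator without CO₂ may also shift the answer. Rehearse the class exercise with the new culture, especially if it uses pH indicators. Never carry this recipe over to ornithine-supplemented broth, where strains with ornithine decarboxylase make their own alkali and may be nearly all dead by morning.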